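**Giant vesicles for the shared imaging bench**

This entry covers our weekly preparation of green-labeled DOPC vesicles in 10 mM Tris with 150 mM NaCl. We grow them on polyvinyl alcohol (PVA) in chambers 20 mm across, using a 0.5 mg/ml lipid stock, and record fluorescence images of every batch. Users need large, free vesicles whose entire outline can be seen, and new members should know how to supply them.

Steps 2 and 5 matter most. In this buffer, vesicles tend to develop as tightly packed domes attached to the PVA. Tapping, which works well at low salt, releases those domes as clusters.

1. Spin coat 5% PVA (molecular weight about 145,000) onto plasma-cleaned glass and dry for 30 minutes at 50°C. This forms the layer on which the lipid swells.
2. Distribute about 8 µl of stock evenly, because a sparse coating lets vesicles grow apart. For other chambers, use volume (µl) = 1.3 × area (cm²) ÷ concentration (mg/ml).
3. Apply vacuum for at least two hours to remove solvent. Add 1 ml of buffer and leave for about an hour at room temperature, which is warm enough for DOPC.
4. Inspect the film, then raise the focus a few micrometers. The two views distinguish crowded domes from separate spheres. Carry the chamber carefully, since a knock acts like a tap.
5. Hold a pipette tip just above the surface and gently move 200 µl in and out, so that flow lifts the vesicles. Never tap. Do not sonicate either, because even a brief burst produces smaller vesicles with internal tubules and adhering debris.
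6. Treat the receiving chamber with 3 mg/ml beta-casein for five minutes to prevent bursting on the glass. Transfer with a cut tip, whose wider opening reduces shear.
7. Assess the batch after transfer, since this is what users receive. Look for single, flawless vesicles of around 10–100 µm. Bunched rings call for less lipid and fewer knocks, while small or tubule-filled vesicles call for gentler handling.

The load is a starting value based on qualitative DOPC images. For charged lipids or other mixtures, tap one chamber and pipette a parallel one, then count single, clustered and defective vesicles.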